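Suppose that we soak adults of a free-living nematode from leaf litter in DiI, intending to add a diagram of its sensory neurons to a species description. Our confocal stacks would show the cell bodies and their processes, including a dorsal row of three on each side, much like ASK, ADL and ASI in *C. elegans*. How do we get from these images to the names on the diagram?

A cell appears in the image if it takes up dye, and its rank in the row depends on which neighbors also appear. If one neuron stopped filling and another started, three spots could remain while every rank changed owner. Matching patterns across species therefore cannot establish matching identities.

It follows that names need evidence independent of uptake. Trace each axon, seeking the ADL route, which bypasses the amphid commissure and forks dorsally and ventrally. Anchor ADL there, number all three cells, and treat the neighbors' names as tentative while you examine their ciliated endings.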